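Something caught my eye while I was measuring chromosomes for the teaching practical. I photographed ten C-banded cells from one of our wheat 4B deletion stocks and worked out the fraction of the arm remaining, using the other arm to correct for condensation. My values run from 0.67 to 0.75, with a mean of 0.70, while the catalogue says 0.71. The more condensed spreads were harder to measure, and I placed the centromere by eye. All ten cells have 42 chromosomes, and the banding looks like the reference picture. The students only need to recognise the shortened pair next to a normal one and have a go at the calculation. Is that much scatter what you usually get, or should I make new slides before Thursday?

That much scatter is normal, and I'd keep the slides. A range of 0.67 to 0.75 is about what you'd expect from placing the centromere by eye on spreads of varying condensation, and your mean of 0.70 agrees very well with the catalogue's 0.71. On an arm a few micrometres long, a shift of just 0.1 to 0.2 micrometres accounts for the spread, partly because moving the centromere lengthens one arm while shortening the other. The counts and banding also support the stock being what it should be.

For Thursday, I'd prepare it this way:

1. Choose three or four of the less condensed cells in which both copies of 4B lie straight and clear of their neighbours. Print them enlarged, with each arm at least a few centimetres long, so that ruler error hardly matters.
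2. Put a normal 4B beside them at the same magnification, and mark the centromere on one worked example so that everyone starts from the same point.
3. Give the calculation explicitly. Divide the length of the shortened arm by that of the intact arm on the same chromosome, then divide the result by the equivalent ratio for normal 4B.
4. Have the students measure both homologues and pool their results. Tell them to expect roughly 0.65 to 0.75, with a few values outside that, so they don't take ordinary variation for a mistake.

If they'll also be using the microscopes, note the stage coordinates of your best cells beforehand, since finding a good spread can take longer than measuring it. Your own ten values would make a good illustration of why we average several cells.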